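A zebrafish biologist who sees a pacemaker reporter glowing across the atrium will naturally assume that the pacemaker has grown. Yet the reporter also labels the heart's outer covering. In one double mutant, those cells accumulate on and within the wall, giving a broad glow where pacemaker tissue is actually missing.

Now consider mice with a drug-activated receptor throughout the Piezo2 cell lineage. The experimenter wants to excite nerves serving the colon. In females, however, doses that males tolerate cause labored breathing or death, probably because sensory nerves in the lung respond too.

The mechanisms differ, but in both cases a genetic label reaches more cells than its user has in mind.

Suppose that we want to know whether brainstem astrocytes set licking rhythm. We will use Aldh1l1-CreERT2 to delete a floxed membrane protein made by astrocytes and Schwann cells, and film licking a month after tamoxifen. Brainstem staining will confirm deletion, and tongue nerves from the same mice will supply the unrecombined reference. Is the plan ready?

Here too, one gene's activity is trusted to pick out one population. Astrocytes correspond to the pacemaker cells or colon nerves, and any other glia that use Aldh1l1 correspond to the overlooked cells. Deletion in those glia would dim our reference, making brainstem deletion look weaker, and could produce a licking defect that we would blame on the brain.

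The analogy only tells us where to look. What is known is that tongue Schwann cells can contain Aldh1l1, and that this driver can reduce a floxed protein in tongue nerves, although its efficiency in healthy tongue is uncertain. So revise the plan. Expect lower nerve staining, and take your reference from tamoxifen-treated Cre-negative littermates. Co-stain tongue for Aldh1l1 and the Schwann cell marker S100, and compare your protein within the glial area. Before assigning a rhythm change to astrocytes, reproduce it with a deletion confined to brainstem astrocytes.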